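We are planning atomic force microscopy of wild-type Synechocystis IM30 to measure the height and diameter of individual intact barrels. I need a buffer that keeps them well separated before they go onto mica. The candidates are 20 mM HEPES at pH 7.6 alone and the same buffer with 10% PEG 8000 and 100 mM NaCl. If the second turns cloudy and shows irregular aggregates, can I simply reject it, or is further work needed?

You can reject it. Aggregation of IM30 in that mixture is misleading when someone wants to know whether the protein can form condensates. For that question, one disassembles the barrels with 3 M urea or uses an assembly-defective mutant, because either change allows droplets.

You want the dimensions of intact barrels. Taking them apart would destroy the objects you intend to measure, and droplets would be no more useful to you than clumps. Whatever causes the aggregation, it makes the buffer unsuitable for imaging separate particles.

Prepare the wild-type protein in both candidates at the same concentration, and compare turbidity at 350 nm and appearance under the light microscope. Discard any condition that gives clumps. Deposit a short dilution series of the clear sample on freshly cleaved mica, rinse gently with the same buffer, and scan for a coverage at which neighboring barrels do not touch. Measure only isolated particles.

If the comparison comes out as you suppose, note that PEG with salt aggregates your preparation, and collect your images in plain HEPES.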